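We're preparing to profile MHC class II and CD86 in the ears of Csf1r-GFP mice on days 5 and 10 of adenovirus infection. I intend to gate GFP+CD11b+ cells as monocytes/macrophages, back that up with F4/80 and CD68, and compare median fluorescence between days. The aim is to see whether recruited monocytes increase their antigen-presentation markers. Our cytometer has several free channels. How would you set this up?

Use two of those channels for Ly6G and Ly6C, and read MHC class II and CD86 separately in each subset. On day 5 of adenovirus ear infection, Ly6C+Ly6G+ cells fall inside the GFP+CD11b+ gate. Your median would describe a mixture, and if the subsets differ in either marker, a change in their proportions could look like monocyte activation.

Don't count on F4/80 and CD68 to resolve this. On day 5 with at least one vaccinia strain, the Ly6G+ cells show both, and after day 7 they outnumber every other reporter-positive population. Those further details come from vaccinia, so your own samples will have to show whether adenovirus matches.

1. Add Ly6C, Ly6G clone 1A8, a fixable viability dye and a shared channel for CD19, CD90 and NK1.1. Avoid substituting Gr-1, which recognises both Ly6G and Ly6C.
2. Stain the surface markers, then fix and permeabilise for CD68, confirming that GFP survives the treatment.
3. Gate live CD11b+ singlets lacking the three lineage markers. Leave GFP as a readout, because reporter-negative CD11b+ cells accumulate from day 7 in vaccinia and might do so here.
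4. Divide this gate into Ly6C+Ly6G- and Ly6C+Ly6G+ cells, keeping any Ly6C-low cells as a further group.
5. Define F4/80 and CD68 positivity with fluorescence-minus-one and isotype controls. Make fluorescence-minus-one tubes for your two readouts as well.
6. For each day, work out the Ly6G+ percentage of your original live monocyte/macrophage gate. A very low value means the overlap has little effect that day, while a high one means the pooled median cannot be assigned to monocytes.
7. Tabulate cells per ear and both marker intensities for every subset.

Base your monocyte conclusion on the Ly6C+Ly6G- comparison, and present the Ly6C+Ly6G+ results alongside it under that name.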